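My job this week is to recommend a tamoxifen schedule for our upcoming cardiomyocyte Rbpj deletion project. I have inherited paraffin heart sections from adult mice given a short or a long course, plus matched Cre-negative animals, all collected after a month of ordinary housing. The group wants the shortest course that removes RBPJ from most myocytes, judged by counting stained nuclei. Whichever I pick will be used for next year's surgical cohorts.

I should base this decision on a total-RBPJ antibody, such as the Cell Signaling rabbit monoclonal D10A4. These hearts were at rest, and clone T6709, whose staining follows Notch activation, would probably miss the protein in most intact nuclei. If I counted those as deleted, both schedules would look excellent, and I might commit us to one that leaves plenty of RBPJ behind.

I'll retrieve at pH 9, block with 5% BSA and start at 1:300 overnight at 4°C, identifying myocyte nuclei with mouse anti-α-actinin, wheat germ agglutinin and DAPI. For each schedule, loss equals 1 − (positive myocyte fraction in Cre-positive mice ÷ positive myocyte fraction in matched controls). That ratio is useless if the denominator is near zero, so I will recommend nothing until control myocytes stain clearly and non-myocytes stain in every group.

Not every lab sees the same split between clones. I'll spend a few control slides comparing them directly, adding infarcted heart as T6709's positive control. Then I can choose the shortest course that meets our target.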